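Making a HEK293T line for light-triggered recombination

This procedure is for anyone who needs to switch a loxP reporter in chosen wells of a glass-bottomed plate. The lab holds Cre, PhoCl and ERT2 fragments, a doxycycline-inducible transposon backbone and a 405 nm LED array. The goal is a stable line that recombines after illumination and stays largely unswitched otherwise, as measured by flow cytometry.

The usual instinct is to put PhoCl and ERT2 on both sides of Cre, but in stable cells that fusion can turn red and still fail to recombine. Needing two cleavages is one possible cause, and truncated Cre is another. Step 1 addresses both and matters most.

1. **Assemble Cre-PhoCl-ERT2-linker-ERT2.** Keep all of Cre, including its first 16 residues, with nothing fused ahead of it. Separate the ERT2 domains with about seven glycine and serine residues. The second anchor curbs the heavy leak of a single one, and one cut releases both.
2. **Sort dim and bright green cells after induction, then add the reporter.** A reporter already present could be permanently switched during that induction.
3. **Give doxycycline for 24 hours, then wash.** Begin titrating at 2-10 nM. Low, brief expression limits leak, whereas extra protein raises recombination in both darkness and light.
4. **Illuminate straight away.** The fusion is gone in about a day. Try three 30-second exposures at 405 nm and 0.5 mW/mm², spaced by four hours. Do not rely on two-photon excitation at 805-820 nm for conversion.
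5. **Image immediately to adjust exposure.** The red signal lasts only minutes.
6. **Run cytometry on day five or six.** Include untreated, light-only, doxycycline-only and doubly treated wells. Reading within a day can hide leak.
7. **Compute (doubly treated − untreated)/(doxycycline-only − untreated).** This compares activation with leak after removing reporter background. Take the best ratio with a usable yield. In bright cells it may be only about twofold.
8. **Investigate failures with constitutive Cre and a fractionation blot.** The first tests the reporter. On a Cre blot, nuclear protein of about 137 kDa signals leak, and a smaller nuclear species after light signals release. Nuclear entry with tamoxifen does not establish recombination.

These recommendations rest on little evidence, and flanked Cre may work at other expression levels. Repeat the titration whenever the reporter or cell type changes.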